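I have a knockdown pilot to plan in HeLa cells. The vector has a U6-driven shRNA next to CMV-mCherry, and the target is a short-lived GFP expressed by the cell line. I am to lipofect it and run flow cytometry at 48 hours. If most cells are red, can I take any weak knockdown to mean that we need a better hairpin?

Red cells won't prove that U6, a Pol III promoter, is working. In A549 cells 20 hours after lipofection, a neighboring CMV marker sharply reduces the fraction showing suppressor tRNA readthrough, while marker counts and responder brightness look normal. That isn't established for shRNAs in HeLa at 48 hours, but I can't assume I'm exempt.

I'll include the vector without its marker cassette, matching copies and balancing DNA with promoterless filler, then compare the percentage of all live cells losing GFP. If the original lags, I'll try a separate marker plasmid and remeasure before replacing the hairpin.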